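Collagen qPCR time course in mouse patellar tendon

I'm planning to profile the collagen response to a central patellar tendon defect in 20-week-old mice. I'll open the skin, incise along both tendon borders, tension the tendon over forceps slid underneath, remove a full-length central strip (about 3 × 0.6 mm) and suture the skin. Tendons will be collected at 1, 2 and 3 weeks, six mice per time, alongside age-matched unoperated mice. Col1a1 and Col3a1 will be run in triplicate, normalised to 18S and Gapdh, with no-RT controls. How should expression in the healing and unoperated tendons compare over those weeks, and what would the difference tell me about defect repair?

Let's suppose we see a big collagen rise, with tight triplicates and clean no-RT wells, and wrongly credit it to defect repair. Where did we slip? Working backwards, we reach the reference genes, which can shift as cells accumulate, but using two gives us some check, and modest drift wouldn't explain a manyfold rise.

One step further back, our operated mice differ from controls by much more than the missing strip. We cut both borders, disturbed the paratenon and slid forceps underneath. Those are injuries themselves, and the paratenon is a major source of collagen-producing repair cells. In a tendon little more than a millimetre wide, all our harvested tissue lies close to those cuts. Against a quiet adult baseline, access alone could plausibly produce much of the rise, even rivalling the full operation, and none of our controls would reveal it.

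So we should expect both genes to exceed unoperated levels, probably peaking around weeks one to two, with Col3a1 prominent early, and easing by week three. That difference tells us the response to the whole operation and can't isolate defect repair. We need shams at each time, with identical incisions and tensioning but no strip removed. Defect versus sham then gives the defect's added contribution, which may be small.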